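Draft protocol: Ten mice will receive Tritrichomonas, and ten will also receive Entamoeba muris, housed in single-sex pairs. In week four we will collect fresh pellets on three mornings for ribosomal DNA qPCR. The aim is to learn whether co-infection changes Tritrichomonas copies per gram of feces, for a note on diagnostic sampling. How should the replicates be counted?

Comments: Before counting replicates, ask whether material leaving an animal is standing in for a population inside it. The two can diverge, probably because mucus-associated organisms are undersampled. Co-infection can reduce cecal Tritrichomonas, which tracks tuft cell transcripts, while fecal copies stay level. Replication would not rescue a tuft cell study built on pellets.

Your question, however, concerns the feces themselves. A cecal decline may well occur, but it cannot make a measured fecal concentration the wrong answer. Proceed with pellets.

1. Weigh each sample and extract all of them identically.
2. Express the results as copies per gram.
3. Average the three mornings for each mouse, then the two mice in each cage.
4. Compare the five cages per group, reporting the difference with its confidence interval.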